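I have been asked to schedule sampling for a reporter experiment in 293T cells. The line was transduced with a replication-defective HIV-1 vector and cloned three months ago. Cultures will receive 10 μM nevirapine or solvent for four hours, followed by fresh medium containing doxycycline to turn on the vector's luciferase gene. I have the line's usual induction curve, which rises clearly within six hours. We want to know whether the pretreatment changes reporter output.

A hasty schedule would push the readings back several hours to let reverse transcription recover, and I would miss the start of induction for nothing.

When would that worry apply? If I had stalled incoming particles with this dose, cDNA synthesis could stay suppressed for hours after the medium change. I would then need to measure early and late cDNA before treating drug removal as a starting signal.

But these cells were cloned three months ago. Their vector finished reverse transcription and integrated back then, and it cannot spread. Luciferase now depends on the cell's own transcription and translation, so my readout has no stalled cDNA synthesis to wait for.

I will use the ordinary schedule, with doxycycline addition as time zero and readings at 0, 2, 4, 6 and 24 hours. Both groups get identical medium changes and uninduced controls. I will subtract background, correct for viable cell number and express everything relative to the solvent group's 24-hour value. Then I can compare the two induction curves directly.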